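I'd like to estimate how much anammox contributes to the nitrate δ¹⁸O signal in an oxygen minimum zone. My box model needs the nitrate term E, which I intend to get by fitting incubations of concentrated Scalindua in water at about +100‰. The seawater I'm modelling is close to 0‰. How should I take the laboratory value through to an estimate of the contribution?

A contribution calculated from that one fit would look more certain than it is, because E drifts with the water label in dense Scalindua. It takes ⅔ of the fitted oxidation effect, which becomes roughly 8‰ more negative over 120‰ of labelling. Split your biomass across four waters, from unlabelled to about +110‰, and fit each bottle separately with exchange. This shows the drift without curing it. Unless well-constrained estimates agree, report E by water and run the box model across the whole range. Keep the conclusions that survive throughout.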